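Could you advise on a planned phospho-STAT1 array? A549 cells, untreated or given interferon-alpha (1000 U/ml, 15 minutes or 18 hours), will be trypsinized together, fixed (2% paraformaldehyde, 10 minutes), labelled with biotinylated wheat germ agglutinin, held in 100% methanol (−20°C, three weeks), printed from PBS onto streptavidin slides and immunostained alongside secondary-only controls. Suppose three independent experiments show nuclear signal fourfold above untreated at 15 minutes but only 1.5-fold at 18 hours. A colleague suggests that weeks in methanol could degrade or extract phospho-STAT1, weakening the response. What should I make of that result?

The detail that matters is that the cells are crosslinked before they meet the methanol. Paraformaldehyde ties STAT1 to its neighbours, and methanol then removes lipids and precipitates proteins in place. At −20°C in pure methanol, phosphatases and proteases are essentially inactive and phosphotyrosine is chemically stable, which is why this is a routine way to store cells for phospho-STAT staining.

For storage to create your pattern, it would have to remove much more signal from the 18-hour cells than from the 15-minute cells. Yet both carry the same epitope, are fixed together and spend the same three weeks in the freezer. A modest shared loss could pull both ratios slightly towards background, but it would not separate them, and the fourfold early response shows that the epitope survives well. I would leave the storage step as it is.

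Your result is the expected interferon-alpha time course. STAT1 is phosphorylated and enters the nucleus within minutes. Over the following hours, receptor downregulation and induced inhibitors such as SOCS1 and USP18 reduce signalling, while nuclear phosphatases keep removing the phosphate.

Subtract the secondary-only background, calculate the ratios within each experiment, and use the three experiments as your replicates. You can report strong early activation that has largely subsided by 18 hours, with a small residual elevation if the 1.5-fold increase holds across all three.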